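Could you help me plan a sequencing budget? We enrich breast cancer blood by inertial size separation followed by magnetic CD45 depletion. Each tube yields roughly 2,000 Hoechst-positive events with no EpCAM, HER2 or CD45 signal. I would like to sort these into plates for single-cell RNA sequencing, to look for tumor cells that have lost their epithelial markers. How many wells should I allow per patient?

First find out how many are cells. Bare nuclei survive size sorting and escape antibodies, so they could fill over half your wells, far outnumbering erythroblasts. That share is uncertain, so measure it. Stain an unfixed aliquot with your panel plus CD16, glycophorin A, CD41 and fluorescent concanavalin A, titrated on intact cells and isolated nuclei. Score lectin-positive, antibody-negative events as bare nuclei, confirming absent cytoplasm in brightfield. Nuclei, leukocytes, erythroblasts and megakaryocytes can explain over 90% of background. Budget wells for the intact, unclassified remainder, where marker-negative tumor cells may lie.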